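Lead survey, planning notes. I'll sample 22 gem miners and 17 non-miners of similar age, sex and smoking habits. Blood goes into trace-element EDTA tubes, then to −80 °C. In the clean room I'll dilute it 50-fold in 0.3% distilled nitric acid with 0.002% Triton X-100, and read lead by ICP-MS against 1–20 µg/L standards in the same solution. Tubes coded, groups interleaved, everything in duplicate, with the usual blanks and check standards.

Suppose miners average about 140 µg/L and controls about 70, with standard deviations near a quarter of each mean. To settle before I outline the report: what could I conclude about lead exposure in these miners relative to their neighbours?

Let's start with what the instrument counts, which is ions at lead's masses, 206 to 208. After 50-fold dilution, our group means become 2.8 and 1.4 µg/L. Both lie within the standards, and although a few controls will fall just below the lowest, they remain far above normal detection limits.

What else could give or hide that signal? Blood produces almost nothing at those masses, but its salts and protein can shift sensitivity relative to our simple standards. At this dilution we might expect roughly 10%, in the same direction for both groups, so the ratio would barely move. A bismuth internal standard and a blood reference material would tighten the absolute values.

Now suppose the groups really had equal blood lead. Contamination would have to add about 350 ng to each miner's 5 mL tube while sparing the controls. Preparation can't plausibly do that with coded, interleaved tubes and clean blanks, and a uniform background would shrink the ratio. Dust on miners' skin is group-specific, but a venous draw through cleaned skin is unlikely to carry that much. We would therefore see similar means.

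Instead, we have a 70 µg/L difference with a standard error near 8.6, giving a 95% interval of roughly 52 to 88. We can conclude that these miners have about twice the blood lead of comparable neighbours, indicating greater exposure, mainly over recent months with some contribution from bone stores. Mining is a plausible source, though the survey doesn't identify the route. The neighbours' 70 µg/L is itself elevated and deserves mention in the report.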